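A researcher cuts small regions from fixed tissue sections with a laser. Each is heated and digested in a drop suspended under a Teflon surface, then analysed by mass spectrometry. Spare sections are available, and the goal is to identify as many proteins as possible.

**Which starting solution should she choose?** She should use about 13 µL of 25 mM triethylammonium bicarbonate in water, without detergent.

**Wouldn't a little dodecyl maltoside improve recovery?** It protects against adsorption in tubes, but a small Teflon contact area probably adsorbs little anyway. Here, even low doses tend to reduce identifications, and higher doses cost more.

**How can she confirm this?** Findings vary between laboratories, so she should compare zero detergent with several doses, using at least five matched regions apiece and searching each condition on its own.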